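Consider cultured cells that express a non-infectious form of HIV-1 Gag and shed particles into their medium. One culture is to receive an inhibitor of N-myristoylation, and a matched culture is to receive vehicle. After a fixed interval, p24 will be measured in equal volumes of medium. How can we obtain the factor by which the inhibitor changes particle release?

Let P be particle-associated antigen and S be soluble antigen. An ELISA responds to both, so its reading is approximately E = P + S. With t for treated and v for vehicle, it gives

Et/Ev = (Pt + St)/(Pv + Sv).

We want Pt/Pv. The two ratios agree only if S is negligible or changes in proportion to P. Even with Pt at zero, the reading rises whenever St exceeds Pv + Sv.

Such a reversal occurs with PCLX-001 in macrophage-like Gag–GFP THP-1 cells, where p24 roughly triples as particles become undetectable. Escape of unassembled Gag is the probable source. Elsewhere, the behaviour of S cannot be assumed.

One total cannot determine two unknowns, so S must be removed physically. Clear the medium at 3,000 g for 10 minutes, then pellet through 20% sucrose at 35,000 rpm in an SW 55 Ti for 1 hour at 4°C. Blot equal portions for Gag. In the linear range, each band is B = kP, where k reflects recovery and detection. With identical handling k cancels, giving Bt/Bv = Pt/Pv.

Confirm recovery in treated medium spiked with vehicle supernatant, then report Bt/Bv, or "below detection" for an empty treated lane.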